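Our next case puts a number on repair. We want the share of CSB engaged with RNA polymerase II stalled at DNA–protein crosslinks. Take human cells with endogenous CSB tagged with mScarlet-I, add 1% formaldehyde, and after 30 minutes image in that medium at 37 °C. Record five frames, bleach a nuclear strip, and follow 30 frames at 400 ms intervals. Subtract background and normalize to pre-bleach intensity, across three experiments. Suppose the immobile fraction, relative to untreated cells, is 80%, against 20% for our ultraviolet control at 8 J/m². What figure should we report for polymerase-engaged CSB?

Photobleaching tells us how much CSB fails to exchange during our roughly 12 seconds of recording, whatever is holding it. To equate that with polymerase engagement, we need living cells in which unengaged CSB still moves freely. But 1% formaldehyde is about 330 mM, the concentration used to fix cells for chromatin immunoprecipitation in just ten minutes. After 30 minutes at 37 °C, we will have crosslinked much of the CSB to nearby proteins and chromatin and shut down transcription and repair. Neither our untreated cells nor our ultraviolet control shares this chemical trapping, so neither can correct for it.

We therefore have no figure to report for polymerase-engaged CSB, because fixation alone could account for the 80%. We should repeat with roughly a thousandfold less formaldehyde, a few hundred micromolar, checking that the cells survive and that an unrelated tagged nuclear protein stays mobile. We can then block transcription beforehand with an inhibitor such as THZ1, and take the immobilization that disappears as our estimate of CSB engaged with stalled polymerase.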